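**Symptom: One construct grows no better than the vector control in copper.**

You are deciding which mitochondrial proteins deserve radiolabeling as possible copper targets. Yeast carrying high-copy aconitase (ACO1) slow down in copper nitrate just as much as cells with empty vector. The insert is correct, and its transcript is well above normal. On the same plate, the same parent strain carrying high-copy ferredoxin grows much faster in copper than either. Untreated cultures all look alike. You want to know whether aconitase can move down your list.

Record aconitase as giving no rescue, lower its priority, and keep your present strain.

A flat result calls the host into question when you have no evidence that it can show protection. Hap1-proficient yeast such as W303 can hide the benefit of extra ferredoxin that Hap1-defective BY4741 displays, and antioxidant mutants can cancel or invert that benefit. This pattern is known only for one protein and one metal. Here, however, ferredoxin protects your own cells on the same plate, so the host is plainly able to respond. Rebuilding the panel elsewhere would gain you little.

Finish the work in the ordinary way.

1. Complete at least three independent runs in supplemented yeast nitrogen base containing 2% glucose and no doxycycline. Start exponential cells at OD600 0.1 and grow them at 30°C, both untreated and at your current inhibitory dose.
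2. Convert the curves to rates using rate = ln(2)/doubling time. Report each construct's advantage over vector, both raw and divided by its fold overexpression by qRT-PCR.
3. Take ferredoxin forward to labeling. Load cells with iron-55, wash, and split them between copper and control medium. Immunoprecipitate the protein and compare counts relative to the amount recovered. Better growth alone cannot distinguish a damaged protein from a helpful neighbor.
4. Ask whether extra ferredoxin also restores Rli1-dependent ribosomal subunit export during exposure.
5. Challenge a weakened ferredoxin allele with a dose the wild type hardly notices. Do likewise for aconitase if that negative matters to your conclusions.
6. If your strain lacks functional HAP1, add it back to document how the hit depends on background, keeping the hit even if protection fades.

State that extra aconitase does not relieve copper inhibition under these conditions. Copper might still damage the enzyme without that damage limiting growth.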